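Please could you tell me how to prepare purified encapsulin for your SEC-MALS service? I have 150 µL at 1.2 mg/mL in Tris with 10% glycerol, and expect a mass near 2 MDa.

Your sample should be suitable without concentrating. A 2 MDa particle scatters strongly, so 50 µL (60 µg) per injection is usually ample, leaving enough for a repeat.

- Spin at 10,000 × g for 10 minutes at 4 °C and submit the supernatant on ice. Avoid freezing or filtering, which can lose material.
- Leave the glycerol in, as it elutes well after the shells.
- Specify a running buffer, such as 20 mM Tris, 150 mM NaCl, pH 7.5.
- Request Superose 6 Increase or similar, since the shells would elute near the void on Superdex 200.

Please include the subunit mass, extinction coefficient, full buffer composition and a gel image. Mention any cargo, bound iron or flavin too, as these can affect the mass or UV concentration estimate.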